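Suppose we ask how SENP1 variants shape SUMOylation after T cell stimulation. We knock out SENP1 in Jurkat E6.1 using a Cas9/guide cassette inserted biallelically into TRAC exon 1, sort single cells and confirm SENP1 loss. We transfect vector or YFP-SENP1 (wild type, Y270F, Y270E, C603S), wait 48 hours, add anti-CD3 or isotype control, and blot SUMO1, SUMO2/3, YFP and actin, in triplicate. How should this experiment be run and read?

We should remake the knockout with TRAC intact, because these cells will not respond to anti-CD3. Disrupting both alleles removes the TCRα chain, without which the TCR–CD3 complex cannot reach the surface. Anti-CD3 and isotype lanes will therefore look alike, and differences among variants will reflect only unstimulated SUMOylation.

We can deliver Cas9 transiently or insert the cassette at AAVS1, then confirm surface CD3 and anti-CD3-induced ERK phosphorylation. PMA plus ionomycin would activate the existing line, but bypasses the receptor-proximal tyrosine kinases that might act on Y270. In the rebuilt line, we compare each variant's stimulated change in SUMO conjugates with wild type at matched YFP levels, using C603S as the inactive control.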